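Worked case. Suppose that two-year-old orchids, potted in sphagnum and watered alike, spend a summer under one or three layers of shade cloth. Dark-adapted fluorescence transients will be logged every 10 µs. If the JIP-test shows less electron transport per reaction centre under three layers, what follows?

The calculation prescribes a shape for the data, and departures from a prescribed shape tend to emerge disguised as findings. Animal-tracking models that insist on Gaussian scatter, for instance, turn stray readings into changes of behaviour.

Here the prescribed rise is that of unconnected photosystems. Deep shade probably increases connectivity, flattening the early rise and making centres seem less active than they are.

The difference could therefore come from connectivity alone. Using readings at 50, 100 and 300 µs, 2 ms (FJ) and the peak (Fm), calculate the curvature C = (WE−W)/[VJ×W×(1−WE)], with W = (F100−F50)/(FJ−F50), WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5) and VJ = (FJ−F50)/(Fm−F50). Scale each trace's fluxes by its own 1 + C, and test scaled and original values. If only the originals differ, report the decrease as conditional on assuming unconnected units.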